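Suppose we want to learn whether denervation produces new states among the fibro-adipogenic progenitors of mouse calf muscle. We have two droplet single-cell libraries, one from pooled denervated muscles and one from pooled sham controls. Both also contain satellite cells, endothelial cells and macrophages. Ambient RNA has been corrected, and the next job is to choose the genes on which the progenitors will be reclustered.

Cells in one library are processed together, so a preparation artifact reaches every lineage. Cmss1 and Cdk8 have been observed rising this way, even after ambient correction, though the cause is unproven. PCA can mistake that rise for a denervation state, and customary exclusions miss both genes.

It follows that unrelated lineages can expose the artifact. Compare libraries within each lineage and collect genes changing over twofold in the same direction everywhere. Spare coherent biological programs. Remove the rest, plus Cmss1, Cdk8, Gm42418 and Malat1, from the variable features, then check which subclusters survive.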